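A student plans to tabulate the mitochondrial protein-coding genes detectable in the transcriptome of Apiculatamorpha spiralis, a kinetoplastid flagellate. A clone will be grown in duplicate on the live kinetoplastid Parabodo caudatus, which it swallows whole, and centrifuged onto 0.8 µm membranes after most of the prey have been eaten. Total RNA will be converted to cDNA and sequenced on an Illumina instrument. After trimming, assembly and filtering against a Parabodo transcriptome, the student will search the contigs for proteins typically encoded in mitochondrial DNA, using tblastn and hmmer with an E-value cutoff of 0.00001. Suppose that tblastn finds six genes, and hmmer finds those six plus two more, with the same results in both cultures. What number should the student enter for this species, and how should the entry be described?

The first thing I would weigh is prey RNA, since uneaten and swallowed Parabodo will reach both membranes, and agreement between cultures cannot exclude it. To inflate the count, however, a prey transcript must escape the filter and be the only hit for that gene. Most prey are gone, digested RNA decays quickly, and the transcripts abundant enough to assemble are those most likely to be in the Parabodo reference. That makes a false addition unlikely, and a quick comparison of the hits with Parabodo sequences would be enough to check.

The two hmmer-only genes are not suspicious in themselves. Kinetoplastid mitochondrial proteins are highly divergent, and profile searches routinely recover homologues that tblastn misses. Divergence, low expression and incomplete uridine insertion and deletion editing could also hide further genes, which limits completeness without undermining those found.

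The student should enter eight, described as putative mitochondrial protein-coding genes detected in the prey-filtered transcriptome. A footnote should say that six were found by both methods and two by hmmer alone, at an E-value cutoff of 0.00001, in both cultures. This is a minimum estimate of the mitochondrial gene complement, and undetected genes should not be scored as absent.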